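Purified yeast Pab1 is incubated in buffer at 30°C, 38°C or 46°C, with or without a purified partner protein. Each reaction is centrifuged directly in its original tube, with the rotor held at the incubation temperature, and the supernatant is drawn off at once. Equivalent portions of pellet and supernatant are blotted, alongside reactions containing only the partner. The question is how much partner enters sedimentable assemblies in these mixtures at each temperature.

Start from conservation of mass. The recovered partner lies in either the pellet, with signal P, or the supernatant, with signal S. Within the blot's linear range, its sedimented fraction is f = P/(P + S).

This fraction represents the original sample provided that assemblies persist until separation. With cells, that condition can fail. Lysis dilutes their contents into a new buffer, and proteins loosely recruited under mild heat may escape while Pab1 still pellets. That is when crosslinking before lysis is useful.

Here the reactions are spun as they stand, at their incubation temperature. There is no lysis, dilution or wash, so even weak associations keep the conditions under which they formed. The ordinary calculation applies without fixation.

Calculate f for each mixture, then subtract f for the partner alone at the same temperature to account for its own aggregation and residual liquid. The difference estimates the additional fraction that sediments when Pab1 is present. Plot it against temperature, using independent reactions to estimate uncertainty, and report it as co-sedimentation in this buffer.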